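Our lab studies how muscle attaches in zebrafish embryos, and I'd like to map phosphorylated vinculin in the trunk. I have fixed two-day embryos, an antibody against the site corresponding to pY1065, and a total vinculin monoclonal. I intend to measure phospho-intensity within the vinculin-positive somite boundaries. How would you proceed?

First test whether your total antibody sees the phosphorylated pool. Image entire fibers, and check whether any phospho-signal lacking total staining disappears after phosphatase treatment and recurs with a second phospho-antibody. A non-phosphorylatable mutant would be stronger evidence. In fixed developing mouse heart, V9131 and V4505 miss genuine cytoplasmic pY822 puncta, possibly through altered conformation, so measuring only vinculin-positive regions can lose most of the signal. Your fish may behave differently. Until you know, outline fibers and boundaries with independent markers, subtract background, and divide mean boundary intensity by mean cytoplasmic intensity.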